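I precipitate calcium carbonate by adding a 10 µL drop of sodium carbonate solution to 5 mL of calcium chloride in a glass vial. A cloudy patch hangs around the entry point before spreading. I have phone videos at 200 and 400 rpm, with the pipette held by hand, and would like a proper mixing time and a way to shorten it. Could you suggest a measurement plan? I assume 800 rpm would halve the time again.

Include the distance the drop falls as a variable alongside rpm. At this scale, release from a few centimetres can make mixing some five to eight times quicker. That equals or beats doubling the speed, which can itself give three to five times, more than the twofold you expect. A slowly turning bar may give you no height benefit at all, so the two must be tested in combination.

1. Put the dispenser in a clamp. Use gaps of 0, 1.75 and 3.5 cm from tip to liquid surface, each at 200, 400 and 800 rpm. Keep the vial, bar and volumes the same throughout.
2. Set the vial in a water bath with flat walls and place a light behind it. This reduces reflections from the curved glass.
3. Replace your reagents with acidified methyl red and thymol blue, because cloudiness reflects precipitation as well as mixing. Add one drop containing enough base to match the acid.
4. Capture at least four fresh runs per combination at 240 frames per second, continuing until the colour is steady.
5. Select a fixed patch of the image and find the standard deviation of its normalised green intensity in every frame. Take the mean of the final ten frames as fully mixed, and report the time needed for 95% of the approach to that level.
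6. Plot time against height, with a line for each speed and the replicate spread shown. A gap smaller than that spread does not establish a winner.
7. Precipitate carbonate at the promising settings and compare particle size, size spread and yield. The quickest setting need not give the best solid.

Treat my factors as a guide only, as they come from a single geometry and a different liquid. Measure again if you change vessel or solvent, go higher, feed continuously or inject a jet.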